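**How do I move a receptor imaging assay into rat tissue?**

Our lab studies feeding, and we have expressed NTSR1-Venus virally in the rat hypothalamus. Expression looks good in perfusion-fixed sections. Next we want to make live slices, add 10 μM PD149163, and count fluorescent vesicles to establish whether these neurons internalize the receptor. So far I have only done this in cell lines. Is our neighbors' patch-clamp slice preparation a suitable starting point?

A standard patch-clamp preparation rests slices without drugs, which keeps neurons healthy but leaves receptors exposed to any neurotensin released by the blade. Some NTSR1 may therefore move inside beforehand, and a responsive neuron could seem barely responsive.

Borrow their preparation, but supplement the recovery and storage chambers with 1 μM SR48692. This reversible antagonist should stay on until you mount a slice for imaging. At that point, perfuse drug-free ACSF at 31–34 °C, acquire a reference stack, and apply PD149163. Follow vesicle counts for an hour in 15-minute steps, relative to that reference. Keep the agonist at 10 μM, since carryover need not prevent a response to a high dose but could distort a low one.

These values come from limited work in mouse midbrain, so validate them in rats. Compare agonist responses with and without pretreatment, and include unstimulated and permanently blocked slices. Extend the wash if crisp membrane labeling accompanies slow uptake.

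Check again if you change receptors. Delta opioid receptors redistributed by slicing instead need electrical activity suppressed through ion substitution.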